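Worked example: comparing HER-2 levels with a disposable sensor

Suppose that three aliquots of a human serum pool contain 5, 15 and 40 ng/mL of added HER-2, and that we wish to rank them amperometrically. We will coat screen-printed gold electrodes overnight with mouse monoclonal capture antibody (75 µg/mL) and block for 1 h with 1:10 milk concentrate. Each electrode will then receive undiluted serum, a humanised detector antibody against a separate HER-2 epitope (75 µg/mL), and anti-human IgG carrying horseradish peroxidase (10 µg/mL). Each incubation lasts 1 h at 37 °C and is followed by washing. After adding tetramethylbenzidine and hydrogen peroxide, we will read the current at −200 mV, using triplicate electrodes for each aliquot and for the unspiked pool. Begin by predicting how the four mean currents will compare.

The intended sandwich would give cathodic currents growing with added HER-2, but consider what else your labelled antibody recognises. Anti-human IgG binds the serum's own IgG as well as the humanised detector. Undiluted serum contains roughly 10 mg/mL IgG, about 250,000 times your largest spike by mass. During an hour at 37 °C, some will adsorb to gaps in the coating or exchange with milk proteins, and any human anti-mouse or anti-milk antibodies will bind their targets on the electrode.

Blocking and washing will remove most of this, but retaining only a few parts per million would rival all the HER-2 in your top spike. Retention is likely to exceed that, and every aliquot contributes the same IgG. Subtracting the unspiked reading removes the average background, but leaves its electrode-to-electrode scatter and cannot restore a response near saturation.

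I therefore expect four large, similar currents, including the unspiked pool, with no dependable ranking. Put peroxidase directly on the detector, or biotinylate it and use streptavidin-peroxidase with a biotin-free blocker instead of milk. To confirm the problem, run unspiked serum without the detector: a current well above a matching buffer control would implicate retained serum IgG.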